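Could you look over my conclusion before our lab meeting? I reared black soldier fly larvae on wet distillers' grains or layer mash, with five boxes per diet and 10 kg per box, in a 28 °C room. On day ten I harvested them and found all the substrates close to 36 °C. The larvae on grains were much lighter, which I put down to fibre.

Your only substrate reading comes from day ten. Moist feeds self-heat at different times, so a gap exceeding 20 °C could have opened and closed unseen. Tell the meeting that earlier temperatures are unknown, and that either fibre or heat could be responsible.

Then repeat the run, measuring each box's core temperature and weighing sampled larvae at least daily from setup. See whether growth falters during or after heating. If the diets' curves overlap throughout, nutrition becomes more convincing. Otherwise, attribute the weights jointly to the feed and the conditions it created.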